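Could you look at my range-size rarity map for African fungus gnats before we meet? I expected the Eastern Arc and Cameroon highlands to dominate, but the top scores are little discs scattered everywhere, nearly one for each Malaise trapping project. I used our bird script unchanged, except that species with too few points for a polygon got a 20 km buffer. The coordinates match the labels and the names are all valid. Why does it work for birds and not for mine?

Bird ranges are reasonably well known, whereas many fungus gnats have been caught only once, so inverse-area weights turn trapping sites into hotspots. Each 20 km buffer covers about 1,260 km², giving that species 100 times the per-cell weight of one spanning 126,000 km².

Going by your description, I'd bring four things to the meeting.

1. Reweight every species by 1/(range area + c). Starting at c = 60,000 km² cuts that ratio to three. It's a rough guide, so try 5,000 to 120,000 and keep the smallest that fades the discs without erasing well-documented small centers.
2. Rerun the original without buffered species. The discs should mostly vanish, though real endemics will go too.
3. Plot scores against specimens or trap-days per site, to see how much effort explains even after reweighting.
4. Compare well-sampled sites rarefied to equal specimen counts, leaving unsampled areas blank.

Larger buffers will mostly enlarge the discs. If few sites qualify, compare montane and lowland projects within well-revised genera.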